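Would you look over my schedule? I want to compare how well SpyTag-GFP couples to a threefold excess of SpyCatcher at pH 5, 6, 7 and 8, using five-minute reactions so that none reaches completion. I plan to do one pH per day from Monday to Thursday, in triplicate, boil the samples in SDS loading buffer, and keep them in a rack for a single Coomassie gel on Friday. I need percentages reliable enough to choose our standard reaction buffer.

Move the reactions to the day of the gel. Boiling may not stop this pair permanently, perhaps because some SpyCatcher refolds. Extra conjugate could accumulate in the rack, and since pH 5 would wait longest, you could mistake sample age for a buffer effect.

Set up the gel first and time all the reactions to finish together. Add SDS buffer, heat at 95 °C for five minutes, and run at once. If you need four days, run a gel daily. Include the same unreacted SpyTag-GFP reference at equal loading, and calculate 1 − U/U0 from the unshifted intensities of sample and reference.

If you must store samples, try adding a large excess of free SpyTag peptide before boiling, then freezing at −80 °C. That precaution is unproven, and the storage effect itself is poorly characterised, so test it first. Fresh and stored aliquots of an incomplete reaction should agree within replicate variation after your longest storage, including thawing. Partners denatured separately, mixed and stored identically should give negligible conjugate. Accept storage only if both checks pass.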